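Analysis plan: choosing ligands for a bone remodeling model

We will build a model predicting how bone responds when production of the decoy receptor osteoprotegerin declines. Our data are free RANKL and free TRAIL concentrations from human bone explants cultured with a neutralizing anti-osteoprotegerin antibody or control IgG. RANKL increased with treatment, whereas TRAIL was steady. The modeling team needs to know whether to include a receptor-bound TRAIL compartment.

These increases arise when antibody liberates bound ligand, and an antibody may liberate one ligand while sparing another at an overlapping site. Dropping TRAIL now could therefore omit a real reservoir.

We will first load immobilized osteoprotegerin with each ligand separately, then add antibody or isotype at explant concentrations, holding ligand constant. After washing, we will measure retained ligand and calculate release as 1 − (antibody signal / isotype signal), using background-subtracted values. If TRAIL resists release, the compartment decision will await direct measurement of complexes. Otherwise, we will model both a small pool and fast clearance.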